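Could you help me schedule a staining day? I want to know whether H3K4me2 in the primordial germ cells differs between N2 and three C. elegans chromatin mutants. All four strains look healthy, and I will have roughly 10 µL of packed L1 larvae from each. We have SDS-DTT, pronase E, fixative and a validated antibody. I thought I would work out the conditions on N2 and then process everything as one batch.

The most important change is to stop each digestion by its appearance. Strains with no reported cuticle defect may need 7 minutes or 15–30, and an occasional one resists even 30. Genotype does not tell you which to expect. Your N2 time could therefore leave a mutant impermeable, imitating loss of H3K4me2, or break it apart.

1. Pilot all four strains. These timings come from one laboratory, and their effect on staining has not been systematically tested.
2. Match the pellets, since larger ones seem to digest faster. Your 10 µL is fine, and 40 µL is the maximum.
3. Wash in water. Treat for exactly 2 minutes with 200 µL freshly thawed SDS-DTT (20 mM HEPES pH 8.0, 0.25% SDS, 200 mM DTT, 3% sucrose).
4. Add 800 µL egg buffer, spin for 1 minute at 16,000 × g, and wash five times with egg buffer.
5. Digest at room temperature in 100 µL of 15 mg/mL pronase E in egg buffer, drawing the suspension through a 25-gauge needle a few times per minute.
6. **Check 1–2 µL from every tube every few minutes under a dissecting microscope. A tube is ready when fragments and single cells, which look like dust at 100×, start increasing.** Keep dissociation partial so that germ cells retain their neighbors.
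7. Immediately give that tube 900 µL L-15 with fetal bovine serum and note the time. Spin for 3 minutes at 1,300 × g, wash twice in that medium, fix and stain.
8. Confirm somatic staining. Within single slices, divide each germ nucleus's mean fluorescence by that of the nearest somatic nucleus, and average per worm. This assumes your mutations spare somatic H3K4me2. Check whether ratios follow digestion time across each strain's replicates.

Blank staining in a strain still intact at 30 minutes is a technical failure, so consider keeping independently constructed backups of essential genotypes.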